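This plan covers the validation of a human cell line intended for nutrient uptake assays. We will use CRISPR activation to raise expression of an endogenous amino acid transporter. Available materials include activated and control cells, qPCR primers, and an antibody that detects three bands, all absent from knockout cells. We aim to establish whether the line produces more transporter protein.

A pilot will first determine which bands respond. Their absence from knockout cells proves dependence on the gene, but leaves open which will grow. For CB1 activation in mouse neurons, for instance, the Immunogenes antibody's faint ~45 kDa band can strengthen two- to fivefold while its dominant ~33 kDa band is essentially static. Reading the darkest band or totaling the lane can thus obscure a real gain.

That precedent is narrow, with mixed results across labs, so we will test our own target without presuming that the heaviest or faintest band responds.

1. We will define a linear range for all three bands by serially diluting lysate.
2. In the pilot, each band's loading-normalized intensity will be divided by the control mean for that band.
3. We will fix the responsive band or bands as the readout, then confirm them in independent cultures.
4. All three will be reported by apparent mass, whether or not they change.
5. We will accept the line if mRNA and substrate uptake agree in direction with the chosen readout.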